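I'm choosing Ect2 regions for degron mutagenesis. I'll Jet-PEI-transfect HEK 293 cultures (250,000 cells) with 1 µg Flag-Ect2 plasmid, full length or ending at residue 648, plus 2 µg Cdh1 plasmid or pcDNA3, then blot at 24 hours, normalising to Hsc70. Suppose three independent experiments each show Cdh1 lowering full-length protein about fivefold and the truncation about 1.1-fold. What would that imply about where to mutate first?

Cdh1 activates the APC/C and recruits substrates through short motifs, chiefly D boxes and KEN boxes, usually in flexible regions. The substrate also needs accessible lysines for ubiquitination. Extra Cdh1 therefore lowers the level of a protein that carries these features, while a truncation lacking an essential one largely escapes.

Your constructs sit in separate cultures, and Hsc70 corrects only for loading, so could uneven transfection make the truncation look resistant? Each construct is compared with its own pcDNA3 control, which cancels differences in its baseline expression. Plasmids mixed before complexing also tend to enter the same cells, and you are using twice as much Cdh1 plasmid as Ect2 plasmid. To turn a fivefold drop into almost none, Cdh1 delivery would have to fail, or Ect2 delivery rise severalfold, specifically in the truncation-plus-Cdh1 culture in all three experiments. Ordinary transfection scatter is very unlikely to do that.

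The result would imply that the region after residue 648 is needed for efficient Cdh1-dependent loss of Ect2, so mutate there first. Full-length protein falls by about 80%, whereas the truncation falls by only about 10%, which is within normal blot variation.

Scan from residue 649 to the C terminus for D boxes (RxxL, ideally RxxLxxxxN), KEN boxes and lysine-containing TEK-like motifs. Give priority to conserved candidates in the flexible tail over those buried in the folded PH domain. Make the substitutions in full-length Ect2, changing RxxL to AxxA or KEN to AAA, and test them singly and in combination, because degrons often cooperate. Run each with and without Cdh1, alongside wild type and the truncation, and look for mutants whose fivefold drop shrinks towards 1.1-fold. If no motif stands out, a few nested C-terminal deletions will narrow the interval.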